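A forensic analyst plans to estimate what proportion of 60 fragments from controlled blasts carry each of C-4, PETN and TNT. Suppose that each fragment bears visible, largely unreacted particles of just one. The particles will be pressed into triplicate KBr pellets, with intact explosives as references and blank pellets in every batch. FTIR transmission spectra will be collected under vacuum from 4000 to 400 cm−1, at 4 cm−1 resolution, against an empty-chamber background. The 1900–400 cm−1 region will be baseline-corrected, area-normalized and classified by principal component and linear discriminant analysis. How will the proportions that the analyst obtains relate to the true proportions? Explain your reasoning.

Your spectra will respond to the bond vibrations of whatever is in the pellet, and here that is mainly unreacted explosive, so intact references are appropriate. C-4 is mostly RDX, a nitramine with strong bands near 1590 and 1270 cm−1. PETN is a nitrate ester, with bands near 1650, 1285 and 850 cm−1, while TNT has aromatic nitro bands near 1540 and 1350 cm−1. Some individual bands overlap, but the full fingerprints are easily distinguished at your resolution.

The main thing to consider is whether debris could supply or hide the signal. With no explosive present, you would see mostly broad mineral, soot and moisture features, or bands from paint and plastic. Area normalization would magnify these, and the classifier would still assign one of its three labels. That would matter for an invisible trace, but contamination would have to rival the explosive's absorption to change the assignment. With visible, largely unreacted particles, this is unlikely. A particle half a millimetre across weighs roughly 0.1 mg, enough for a recognizable spectrum, and you can check directly for the expected bands. The binder and plasticizer in C-4 are minor components that also appear in its reference.

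Selective loss under vacuum is another possibility, because TNT is the most volatile of the three and could be undercounted. Its room-temperature vapour pressure is nevertheless only of the order of a millipascal, and it is enclosed in pressed KBr. Most of it would have to disappear to erase its fingerprint, which is implausible over minutes of measurement. Normalization would compensate for a modest loss.

You should therefore obtain proportions that closely match the true proportions among these 60 fragments, with no substantial bias towards any explosive. An occasional misclassified fragment would move about 1.7 percentage points from one class to another.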